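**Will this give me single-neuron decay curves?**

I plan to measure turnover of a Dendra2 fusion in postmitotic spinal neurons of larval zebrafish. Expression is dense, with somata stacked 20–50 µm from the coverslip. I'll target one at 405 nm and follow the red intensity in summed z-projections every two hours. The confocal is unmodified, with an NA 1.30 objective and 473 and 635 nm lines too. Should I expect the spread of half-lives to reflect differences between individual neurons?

**Accepted answer**

Dilution by division is the familiar catch in turnover work, but your neurons are postmitotic.

Look instead at the volume that receives the pulse. Single-colour activation isn't limited to the plane you see, because the same light crosses shallower and deeper material. Whatever it marks there can contribute to later measurements.

Your violet pulse will tend to convert a short column of neurons, which the projection will merge. Each curve would blend several cells, pulling fast and slow ones towards the middle. You could conclude that turnover is more uniform than it is.

Switch to primed conversion. Although you might expect it to need beam-separating hardware, your setup is enough. Gels put its axial width at about 4–8 µm over your depth range, the confinement probably arising because blue and red light must act together.

Favour the shallowest somata. Scan a 4–5 µm circle with 2–4 µW of 473 nm and 1–2 mW of 635 nm simultaneously, keeping the dwell near 2 µs, as slower scans broaden the zone. Inspect the first stack from the side, and fit curves only where one cell is red.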